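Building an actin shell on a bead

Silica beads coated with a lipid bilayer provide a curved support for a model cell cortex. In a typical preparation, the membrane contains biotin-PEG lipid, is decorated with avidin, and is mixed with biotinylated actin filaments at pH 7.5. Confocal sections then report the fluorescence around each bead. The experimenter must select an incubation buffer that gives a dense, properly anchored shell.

Incubate these beads in 50 mM KCl. Although concentrated salt seems a sensible guard against nonspecific adsorption, it also screens the attraction that brings negative actin to positive avidin, and at 1 M little may be captured. The appropriate salt depends on the linker: acidic native streptavidin needs 0.5–1 M to weaken repulsion, whereas neutravidin accepts low or high salt. Assess specificity separately with biotin-blocked beads, changing to neutravidin if they retain much actin. These rules derive from qualitative imaging of supported bilayers, so verify them on beads at several salt concentrations.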